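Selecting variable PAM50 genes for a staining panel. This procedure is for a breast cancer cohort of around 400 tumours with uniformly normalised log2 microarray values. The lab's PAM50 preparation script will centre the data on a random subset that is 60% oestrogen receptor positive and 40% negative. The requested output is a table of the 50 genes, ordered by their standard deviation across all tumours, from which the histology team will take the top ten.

1. Run the preparation script once, with its usual random subset. The choice of subset affects work that assigns subtypes, because a shifted reference changes the winning centroid for tumours nearly tied between two. This request concerns each gene's spread across the cohort, so no centroid is ever chosen.
2. Take the centred values for all tumours. Within a gene, every value has had the same median subtracted, and the gene's mean has moved by exactly that amount. Each tumour's distance from the mean is thus the same under any draw.
3. For each gene, sum the squared distances from the mean, divide by n − 1, where n is the number of tumours, and take the square root. This standard deviation uses only those distances, so the reference cancels completely.
4. Sort the 50 genes from largest to smallest standard deviation, since the team wants those that vary most. Send the table to histology with the first ten rows marked.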